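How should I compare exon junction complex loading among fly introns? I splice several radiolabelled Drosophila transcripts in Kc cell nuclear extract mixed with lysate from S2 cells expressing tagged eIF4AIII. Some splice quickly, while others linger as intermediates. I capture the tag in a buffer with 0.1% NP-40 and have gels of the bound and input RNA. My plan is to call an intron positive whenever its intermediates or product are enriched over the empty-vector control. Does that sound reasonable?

You could end up calling slow introns positive simply because their spliceosomes have recruited eIF4AIII. Gentle buffer preserves that association whether or not the protein has closed around the RNA.

Divide fresh reactions in two, and add 1% Empigen BB to one portion for the binding step and each wash. Skip crosslinking. Once MAGOH–Y14 (Mago–Y14 in flies) has locked the helicase onto RNA, the complex tolerates this detergent so well that even Y14, an indirect binder, retrieves spliced mRNA. The looser spliceosome association is lost. Score each band as (bound − empty vector) ÷ input × input fraction loaded, and base your calls on the Empigen portion.

The evidence for this is qualitative and comes from one substrate family in human extracts, so check it in flies first. Use a transcript known to load the complex, with tagged eIF4AIII or Y14 present from the start. Both should retain its mRNA in Empigen. Then cut its first exon to about 15 nucleotides and mutate the 3′ splice site. Any eIF4AIII signal on that RNA should disappear in Empigen.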